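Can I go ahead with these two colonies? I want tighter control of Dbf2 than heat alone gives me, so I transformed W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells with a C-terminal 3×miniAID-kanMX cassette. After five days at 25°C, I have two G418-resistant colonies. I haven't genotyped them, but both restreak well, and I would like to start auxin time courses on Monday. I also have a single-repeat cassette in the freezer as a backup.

Those time courses would probably describe a mistargeted or suppressed strain. In your background, dbf2-2 supplies all of an essential activity, and a C-terminal tag weakens it enough to kill cells without any auxin or galactose. Your backup won't help, because one miniAID repeat is lethal too.

Rebuild, putting in CDC14-TAB6-1 first. Dbf2 promotes Cdc14 release from the nucleolus, and this dominant allele loosens Cdc14's anchoring enough to keep tagged cells growing.

1. Cross or integrate the allele into your parent and confirm it by sequencing.
2. Transform with the three-repeat cassette and select on YPD with G418 at 25°C. Check the junctions and that the dbf2-2 mutations remain.
3. Spot clones and their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only on galactose plus auxin.

Choose sampling times by western blot, and carry CDC14-TAB6-1 in every control. Monitor budding, DNA content and lysis, since depleted cells may rebud instead of arresting uniformly.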